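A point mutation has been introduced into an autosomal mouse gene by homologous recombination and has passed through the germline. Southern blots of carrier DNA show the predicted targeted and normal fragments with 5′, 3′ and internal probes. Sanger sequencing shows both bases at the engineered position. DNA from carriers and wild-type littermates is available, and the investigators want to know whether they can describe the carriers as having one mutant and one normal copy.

Begin with how a band arises. Its position reports the distance between two restriction sites and says nothing about what lies beyond them.

Call the normal sequence N and the mutant M. Replacement gives a carrier the genotype N/M. Targeting can also create a tandem duplication, giving N/(N+M). If the duplication extends past the diagnostic sites, the retained N yields the same fragments as the untargeted chromosome. Both genotypes therefore predict every observed band and both bases.

They differ in two testable ways, and you need at least one test before claiming replacement.

1. Take away the untargeted chromosome. Breed homozygotes, or cross to a null whose assayed region is absent or distinguishable. Replacement leaves no normal band, whereas duplication preserves it. Duplicated homozygotes resemble heterozygotes, so check dosage before inferring lethality.

2. Count copies by quantitative or digital PCR, using a target shared by N and M. Dividing by an unlinked reference cancels DNA input, and wild type has two copies, so copy number = 2 × (target/reference in the carrier) ÷ (target/reference in wild type). N/M gives two copies, with normal and mutant at 1:1. N/(N+M) gives three, at 2:1. Sanger peaks are too rough to separate these ratios.

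If either test is abnormal, continue.

3. Sequence the genome, preferably from a homozygote, where duplication predicts doubled depth and about half mutant reads. Depth boundaries and junction reads give its extent and orientation.

4. Locate the mutant copy. Choose a rare restriction site unique to it, predict fragments for each order, and compare them by pulsed-field Southern blotting.

5. Sequence cDNA from homozygous or knock-in/null tissue. Measure each protein form, using targeted mass spectrometry with labelled peptides if no mutation-specific antibody exists, because totals can look normal. Check for other duplicated genes, including intronic ones.

How often this happens is not established. Until step 1 or 2 supports replacement, report only that the mutation is present and the fragments are consistent with correct targeting.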